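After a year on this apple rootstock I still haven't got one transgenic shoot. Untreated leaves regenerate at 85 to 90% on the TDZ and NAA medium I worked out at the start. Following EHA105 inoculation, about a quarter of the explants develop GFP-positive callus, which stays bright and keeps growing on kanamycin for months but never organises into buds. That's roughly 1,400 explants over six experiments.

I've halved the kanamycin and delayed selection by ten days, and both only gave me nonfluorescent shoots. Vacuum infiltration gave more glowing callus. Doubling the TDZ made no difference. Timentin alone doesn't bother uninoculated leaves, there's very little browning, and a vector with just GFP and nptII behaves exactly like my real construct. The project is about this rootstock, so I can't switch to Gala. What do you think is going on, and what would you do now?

I'd suspect the hormones first. You optimised them on untreated leaves, and infected cells under selection may need a different mix to form buds. Doubling TDZ left the auxin untested. You may also be transforming cells that only make callus, while the escapes come from cells that Agrobacterium rarely reaches. The other candidate is kanamycin suppressing regeneration, to which apple is prone.

I'd stop repeating the current protocol and do the following, starting the first three together.

1. Re-screen the medium on freshly inoculated leaves under selection. Auxins aren't interchangeable, so compare NAA with IAA and IBA at your usual TDZ, with your original medium as a control. The useful range can be narrow, so try 0.1 to 0.5 mg/L in steps of 0.1. Keep each medium from preculture through shoot formation, then vary the cytokinin, including BAP, around the best. Changing auxin can help in grapevine, but may not in your rootstock.
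2. Map where buds arise on inoculated, unselected leaves and where GFP sits at two to four weeks, using hand sections. If they don't overlap, change the target. Use the youngest unfolding leaves from four-week-old shoots, gently crush the budding region with non-traumatic forceps, and compare zero, two and four days of preculture. Include leaf bases and etiolated internodes.
3. Split your existing GFP callus between media with and without kanamycin, testing both your usual hormones and 1 to 2 mg/L BAP with little or no auxin. Include wild-type callus of similar age if available. Buds only without kanamycin implicate selection, and buds only on BAP implicate the hormones. If none responds, the callus has probably lost competence.
4. Start obtaining a regeneration gene, which is the strongest option if the cells are the problem. MdBBM1 has improved transformation in apple, and a GRF-GIF fusion is another candidate. Make BBM inducible or excisable, since continued expression can affect the plants.
5. If kanamycin is implicated, regenerate without it and screen buds by GFP, or try hygromycin after a kill curve. Keep partly fluorescent shoots, because regenerating from their leaves can give solid lines.

Judge by independent fluorescent buds per explant, since callus counts will mislead you. About 50 explants per treatment will do for mapping, but you need about 150 to be fairly sure of catching a 2% response. Spread these over several batches, starting with IAA if leaves are scarce.

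My fallback would be Agrobacterium rhizogenes. Shoots can sometimes be regenerated from transgenic roots, though they may carry rol genes. If your question concerns root biology, composite plants may answer it without any transgenic shoots.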